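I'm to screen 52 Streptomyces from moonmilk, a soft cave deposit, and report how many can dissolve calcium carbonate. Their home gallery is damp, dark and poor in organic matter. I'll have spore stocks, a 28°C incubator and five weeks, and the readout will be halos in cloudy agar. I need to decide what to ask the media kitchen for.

Every negative will be a claim that a strain can't do something, made in surroundings probably much kinder than its own. Generous conditions can cover up traits that show when support is short. Mouse strains can look equally hospitable to a breast tumour in the mammary fat pad, yet differ sharply under the skin, possibly because the fat pad supplies something extra.

My version of that generosity would be sugar in every plate, which is tempting because acids dissolve chalk. It could cost me over half the dissolvers. Glucose does promote clearing on dilute nutrient agar, but on minimal agar it suppresses clearing in many cave Streptomyces, by an unknown mechanism.

I'll order minimal salts agar with 0.5 g/l asparagine and 2 g/l CaCO₃, and specify that the customary glucose be left out. A second batch will be identical except for 5 g/l glucose. Every isolate goes on both for four weeks, with uninoculated plates alongside. I'll score growth and halos separately, give the count for each medium, and report the number positive on either as a minimum.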